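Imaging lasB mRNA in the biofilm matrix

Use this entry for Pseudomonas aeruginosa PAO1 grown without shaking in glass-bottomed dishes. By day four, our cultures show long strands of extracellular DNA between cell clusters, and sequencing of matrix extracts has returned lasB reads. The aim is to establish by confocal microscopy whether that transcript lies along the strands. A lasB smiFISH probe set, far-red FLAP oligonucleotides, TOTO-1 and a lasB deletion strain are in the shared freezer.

The strands must be partly digested before probing. Their DNA shields the associated RNA, probably through hybrid formation, so intact matrix can look empty even when the transcript is present.

1. Gently rinse biofilms aged three to five days, leaving them unfixed and unpermeabilised. Younger strands may have no detectable lasB.
2. Incubate parallel dishes with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C in 100 mM Tris, pH 7.5, with 25 mM MgCl2 and added CaCl2. This step matters most and can raise signal severalfold. Excess enzyme destroys the strands.
3. Rinse once in nuclease-free water to remove enzyme.
4. Equilibrate for 15 minutes at 22°C in fresh 40% formamide in 1× SSC to prepare for stringent hybridisation.
5. Apply 100 µL of hybridisation mix containing probes pre-annealed to FLAPs. Leave overnight at 37°C, sealed and dark to prevent drying and bleaching.
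6. Wash gently and stain for 15 minutes with 2 µM TOTO-1. Set contrast on the strands, because dead cells are much brighter.
7. Record probe intensity, strand continuity and the Manders coefficient, calculated after thresholding as probe intensity in DNA-positive pixels divided by total probe intensity.
8. Adopt the lowest dose that gives clear signal on unbroken strands, usually 0.05–0.1 mg/mL. Expect some fragmentation at the upper end, and keep the untreated dish as your structural reference.
9. Digest scrambled-probe, FLAP-only and deletion controls identically, since they would be blank regardless if left intact. Confirm that ssrA labels only cells, and use sense probes to check for binding to exposed DNA.

Compare only identically digested samples, because the signal represents accessible RNA. Evidence for this approach covers few transcripts and one laboratory strain, so repeat the titration for each new strain, growth system or enzyme batch.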